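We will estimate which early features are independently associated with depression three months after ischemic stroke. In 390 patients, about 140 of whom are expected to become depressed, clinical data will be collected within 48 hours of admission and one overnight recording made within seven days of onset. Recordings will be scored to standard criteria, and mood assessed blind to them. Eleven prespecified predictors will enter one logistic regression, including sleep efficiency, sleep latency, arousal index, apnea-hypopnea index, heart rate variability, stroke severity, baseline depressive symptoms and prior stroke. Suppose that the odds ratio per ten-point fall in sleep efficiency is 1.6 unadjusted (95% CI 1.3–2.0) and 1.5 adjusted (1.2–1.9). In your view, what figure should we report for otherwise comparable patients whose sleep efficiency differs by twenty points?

Logistic regression treats the log odds of depression as a sum of contributions from the predictors. When sleep efficiency enters as a single continuous term, each ten-point fall adds the same amount to the log odds and therefore multiplies the odds by the same factor. A twenty-point fall applies that factor twice, so the odds ratio and both confidence limits are squared.

The comparison of otherwise comparable patients calls for the adjusted estimate, which holds the other ten predictors fixed. The design supports that estimate reasonably well. About 140 events for eleven prespecified predictors gives nearly thirteen per predictor, and mood is assessed blind to the recordings. Sleep efficiency overlaps with latency and arousal index, but the adjusted interval is barely wider than the unadjusted one, so that overlap has not destabilised the coefficient. A twenty-point difference is also well within the spread expected in patients soon after a stroke.

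You should report an adjusted odds ratio of about 2.25, with a 95% confidence interval of roughly 1.4 to 3.6, calculating the final figures from the unrounded coefficient and standard error. Suitable wording would be: "Under the fitted model, patients whose sleep efficiency was twenty percentage points lower had about 2.3 times the odds of depression at three months, with the other predictors held constant." Keep the word "odds", because depression affects about 36% of this cohort and the corresponding risk ratio will be smaller.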